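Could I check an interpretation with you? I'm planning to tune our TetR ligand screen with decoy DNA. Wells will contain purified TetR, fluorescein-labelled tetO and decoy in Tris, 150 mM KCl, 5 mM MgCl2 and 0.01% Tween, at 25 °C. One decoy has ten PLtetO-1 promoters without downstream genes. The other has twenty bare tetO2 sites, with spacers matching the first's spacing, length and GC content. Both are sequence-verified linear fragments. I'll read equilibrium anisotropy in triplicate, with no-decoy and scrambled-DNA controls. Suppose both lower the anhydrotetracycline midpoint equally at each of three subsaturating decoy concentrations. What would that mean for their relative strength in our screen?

Your comparison turns first on how many binding sites each fragment offers. PLtetO-1 contains two tetO2 operators, so ten promoters supply twenty sites, the same as your bare array. Because the lengths match, equal amounts of DNA give equal operator concentrations whether you dose by mass or by moles. Matching the spacing also means that any crowding between neighbouring TetR dimers should be shared.

Could the promoter sequence itself make a difference? In a cell or extract it might, since RNA polymerase can compete with TetR for the overlapping DNA. Your wells contain no polymerase, so the −35 and −10 elements are simply flanking sequence. Flanks can modestly affect affinity, but a difference large enough to matter would show up as unequal shifts. Nonspecific binding should be weak in 150 mM KCl, and your scrambled DNA accounts for it.

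A more serious possibility is that the assay makes unequal decoys look alike. With magnesium present, anhydrotetracycline binds TetR very tightly, so the midpoint can reflect stoichiometry as much as affinity, and two decoys in great excess could both push it to a floor. You would, however, have agreement at three subsaturating concentrations, where the midpoint still has room to move. That need not establish identical microscopic binding constants, but it does measure the effect you want to use.

The direction makes sense too. Decoy operators take up spare TetR that would otherwise absorb ligand and replace repressor lost from the labelled probe, so less anhydrotetracycline is needed to free that probe. The decoys are unlabelled, so their size does not contribute directly to anisotropy, and reading at equilibrium removes differences in release rate.

I would read your result, with high confidence, as showing that the two decoys are equally strong in your screen over the tested range, within the precision of your triplicates. That is what twenty equivalent operators apiece should produce. Use whichever fragment you find easier to make.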